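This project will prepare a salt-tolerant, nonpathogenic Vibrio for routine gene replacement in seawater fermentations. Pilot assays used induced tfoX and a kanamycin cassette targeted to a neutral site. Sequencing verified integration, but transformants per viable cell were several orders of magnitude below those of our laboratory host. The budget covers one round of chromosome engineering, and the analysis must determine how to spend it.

The first planned contrast is tfoX-qstR co-expression against tfoX alone. Competence requires both regulators, so deleting the dns nuclease gene immediately might preserve DNA that the cells cannot import.

Independent cultures will receive identical donor amounts, with empty vector and the laboratory host as controls. We will estimate fold change as the ratio of geometric mean frequencies, with a confidence interval.

A large increase will suggest QstR limitation and postpone the deletion. Otherwise, we will examine quorum sensing, then competence transcripts, pursuing dns if induction is normal. Rescue is thinly documented, so no gain is assumed.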